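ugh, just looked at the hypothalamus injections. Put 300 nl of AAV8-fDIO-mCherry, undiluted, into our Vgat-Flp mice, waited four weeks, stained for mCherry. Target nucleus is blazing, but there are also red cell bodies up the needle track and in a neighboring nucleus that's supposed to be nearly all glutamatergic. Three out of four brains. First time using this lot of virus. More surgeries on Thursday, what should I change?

Lower the dose first. Most likely you're seeing Flp-independent leak from concentrated virus, amplified by staining, plus reflux up the track.

- On Thursday, dilute to about 1 to 2 × 10¹² vg/ml and inject 50 to 100 nl at 20 to 50 nl/min. Wait ten minutes, then withdraw slowly.
- Include a Flp-negative mouse at each of the old and new doses. If the diluted virus still labels cells, replace the lot, which may contain already flipped genomes.
- Before then, image unstained spare sections. Leak is usually faint without antibody. Bright strays could be real GABAergic neurons reached by spillover, which a Vgat in situ would confirm and the smaller volume should reduce.

If mice are scarce, keep Thursday to a pilot.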